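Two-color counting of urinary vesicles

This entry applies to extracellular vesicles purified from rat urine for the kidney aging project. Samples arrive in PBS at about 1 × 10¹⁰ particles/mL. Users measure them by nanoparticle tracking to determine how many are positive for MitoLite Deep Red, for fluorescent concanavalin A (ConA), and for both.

1. Titrate each dye individually, so that signals are unsaturated and dye-only blanks show no particles.
2. **Stain with MitoLite before any ConA is present.** Simultaneous addition can remove nearly all MitoLite counts, despite the different targets. Use 1 µL per 10 µL of sample, at room temperature and protected from light. One hour is an unoptimized starting point.
3. Add 1 µL of ConA without washing. After about two hours altogether, dilute to 1 mL with PBS and record scatter and both colors.
4. **Verify both channels before starting a series**, because performance may vary with vesicle source. Prepare matched unstained, single, simultaneous and sequential aliquots. Retention is the fluorescent-to-scatter concentration ratio after dual staining divided by that after single staining. For losses beyond replicate variation, extend step 2 or lower ConA.
5. Compare scatter sizes and counts with the unstained aliquot to reveal aggregation.
6. Treat one aliquot with 0.5% NP-40 for 30 minutes before dilution. Membrane-dependent colocalization should vanish. ConA signal can persist, so it cannot identify vesicles alone.
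7. Express double positives relative to each channel separately, since the totals can differ severalfold.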